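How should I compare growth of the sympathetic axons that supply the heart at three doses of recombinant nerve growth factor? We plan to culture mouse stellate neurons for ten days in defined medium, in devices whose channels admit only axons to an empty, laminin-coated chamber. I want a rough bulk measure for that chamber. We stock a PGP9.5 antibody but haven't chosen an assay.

**Best answer:** Whenever a label stands for a cell type, ask what else could carry it, since its original validation can't have covered everything. One mouse GFAP-CreER line, meant to delete genes in glia, also acts in some cells lining skin vessels.

That trouble requires a second population in the sample. Heart tissue has one: cardiomyocytes make most of the PGP9.5 even in healthy mouse myocardium, so a homogenate blot can't measure innervation. Your channels admit only axons, however, so any PGP9.5 in the chamber is neuronal.

An ordinary PGP9.5 blot will do. Rinse the axon chambers, lyse them in equal volumes, and load equal fractions, since equalising protein would cancel differences in growth. Stay within the linear range and compare doses across independent cultures.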